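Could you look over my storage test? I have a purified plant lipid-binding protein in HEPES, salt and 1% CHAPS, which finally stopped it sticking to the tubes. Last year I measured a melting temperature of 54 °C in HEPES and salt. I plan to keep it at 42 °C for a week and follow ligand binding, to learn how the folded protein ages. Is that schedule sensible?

Remeasure the melting temperature first, because CHAPS could have erased your margin. At 0.75%, it seems to take the SARS-CoV-2 receptor-binding domain on a trimeric scaffold from roughly 49 to 37 °C, so that protein needs holding near 25 °C. The evidence across proteins is sparse and mixed, and yours could even become more stable. Follow tryptophan fluorescence from 20 to 95 °C in both your old and new buffers. Find the steepest point of the first transition in CHAPS, and age your samples 10–12 °C lower, or cooler still if unfolding has already begun there.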